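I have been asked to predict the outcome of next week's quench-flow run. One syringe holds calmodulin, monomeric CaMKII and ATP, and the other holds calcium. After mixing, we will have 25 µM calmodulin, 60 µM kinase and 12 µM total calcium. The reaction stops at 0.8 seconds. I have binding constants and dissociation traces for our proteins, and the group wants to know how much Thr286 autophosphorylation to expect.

My first thought is to calculate fully loaded calmodulin (CaM4) at equilibrium and let it activate the kinase. With so little calcium and time, that could overshoot a hundredfold or more. The N-lobe drops calcium quickly, the C-lobe fills slowly, and the ions are spread thin, so both lobes will rarely be full together. Allowing only CaM4 to bind pushes the answer down severalfold, which cannot rescue it.

So I need mass-action equations for zero, one or two ions on each lobe, giving nine free and nine kinase-bound states, with calcium conserved. Around each cycle, kinase must tighten calcium binding by the same factor that calcium tightens kinase binding. My traces will divide that factor between on and off rates. Bound subunits will pair and phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one full lobe.

Then I will vary the uncertain constants, especially pairing affinity, and plot every state. Summed CaM4 cannot exceed 3 µM. The hundredfold gap rests on models alone, so I will check my prediction against the quenched samples.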